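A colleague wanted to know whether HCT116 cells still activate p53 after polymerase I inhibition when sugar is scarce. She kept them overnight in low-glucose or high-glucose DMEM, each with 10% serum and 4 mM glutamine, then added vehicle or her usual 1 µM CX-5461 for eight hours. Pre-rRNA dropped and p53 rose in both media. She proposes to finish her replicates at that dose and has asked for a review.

Her dose is suitable, and she should go ahead. A concentration taken from complete medium becomes unreliable when glutamine is scarce. In that setting, 1 µM can leave both pre-rRNA and p53 unchanged, and about 10 µM may be needed to move them. Both of her media contain 4 mM glutamine, however, and the pre-rRNA drop shows directly that the drug is working. A higher dose would only invite more off-target damage.

She can complete the work in the ordinary way.

1. Seed independent cultures at matched density and precondition them for about 16 hours in the same two media.

2. Treat with vehicle or 1 µM CX-5461 for eight hours, then collect RNA and protein without refeeding.

3. Run RT-qPCR against the 5′ external transcribed spacer, using a reference transcript that is stable across the glucose conditions. Blot p53 with a loading control.

4. Express each treated sample relative to the vehicle from the same medium, since glucose supply may shift the baselines. Report both readouts with their variation between replicates.

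5. Add nascent RNA labelling if she wants to make a claim about transcription rate, because the amount of pre-rRNA depends on its lifetime as well as its synthesis.

6. Apply the usual specificity controls before attributing the p53 rise to nucleolar stress. CX-5461 also acts on topoisomerase II, so she should measure γH2AX, test whether uL5/uL18 knockdown removes the response, and compare separately titrated BMH-21.

If the replicates agree, her straightforward reading stands. This degree of glucose restriction leaves the cells able to lower pre-rRNA and accumulate p53 at the standard dose.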